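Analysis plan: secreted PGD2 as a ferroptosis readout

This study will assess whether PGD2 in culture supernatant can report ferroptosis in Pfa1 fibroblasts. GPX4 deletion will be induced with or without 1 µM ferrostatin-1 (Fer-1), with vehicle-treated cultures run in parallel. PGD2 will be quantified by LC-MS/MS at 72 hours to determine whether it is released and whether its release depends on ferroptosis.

Because this Fer-1 exposure reduces basal prostaglandin release in healthy Pfa1 cells, a return to vehicle values will not establish dependence. We will include a Fer-1-only arm, verify that basal PGD2 is high enough to quantify a decrease, and count cells. If the baseline drops, rescue will be judged against that arm.

Cell-free medium will be incubated and assayed in parallel, since live cells deplete many medium oxylipins and lost uptake could mimic release. PGD2 will advance as a candidate only if it exceeds both medium and live-cell supernatant and shows rescue against the appropriate baseline.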